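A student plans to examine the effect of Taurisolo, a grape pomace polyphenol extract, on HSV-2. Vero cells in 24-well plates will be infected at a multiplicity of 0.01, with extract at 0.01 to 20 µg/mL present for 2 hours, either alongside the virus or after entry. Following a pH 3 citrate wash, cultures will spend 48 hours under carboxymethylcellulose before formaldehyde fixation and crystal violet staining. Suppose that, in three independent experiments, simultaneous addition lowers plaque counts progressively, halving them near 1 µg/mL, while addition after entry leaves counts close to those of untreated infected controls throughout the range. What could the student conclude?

In a plaque assay, each successful infection produces a patch of cell loss, kept local by the viscous overlay. The citrate wash inactivates virus that has not yet entered. Extract added alongside the virus can therefore affect free particles, attachment and penetration, whereas extract added after entry can affect only later events.

Plaques also require healthy cells, so an extract that harmed the monolayer could appear antiviral. Here, however, the cells treated after entry receive the same concentrations for the same two hours, and they support normal plaque numbers even at 20 µg/mL, about twenty times the concentration that halves counts on simultaneous addition. Damage sufficient to suppress plaques should have appeared under both schedules. Toxicity therefore does not explain the pattern.

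The student can conclude that Taurisolo inhibits HSV-2 infection of Vero cells in a dose-dependent manner, with a half-maximal inhibitory concentration of about 1 µg/mL, and that it acts at an early stage, before or during entry. Once the virus is inside, a two-hour treatment has little or no effect on plaque number over the range tested.

The extract could be inactivating virions directly or interfering with their attachment or fusion, and all of these fit the result. Pretreating virus and cells separately, with dilution or washing before infection, would be the next step in locating its target.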